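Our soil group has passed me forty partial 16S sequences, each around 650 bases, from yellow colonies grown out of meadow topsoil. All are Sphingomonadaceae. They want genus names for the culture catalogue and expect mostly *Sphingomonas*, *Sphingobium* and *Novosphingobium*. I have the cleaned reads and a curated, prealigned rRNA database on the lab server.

Most people would slot the reads into the ready-made alignment and copy the closest name. I would then inherit any misaligned or mislabelled references, which matters wherever few bases divide two genera. Changing tree programs would only reuse those columns.

The warning comes from freshwater Comamonadaceae, where the label Lhab-A2 seems to lump *Limnohabitans* with relatives of *Polaromonas*. That is evidence from one group, and my database may be fine. I can find out as follows.

First I'll collect references across each candidate label, with nearly full genes from cultured members of all nearby genera. That includes ones nobody expects, such as *Sphingopyxis*, since an absent genus cannot draw away misfiled entries. Next, and above all, I'll ungap the references and realign them with our reads in MAFFT.

I'll choose a model, run Bayesian and maximum likelihood analyses, and redo them with everything clipped to our 650 bases. The same runs on the supplied alignment will show what realignment changed, including whether any named group comes apart. Isolates with supported positions at both lengths after realignment get a genus. The others stay Sphingomonadaceae, with the database label noted.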